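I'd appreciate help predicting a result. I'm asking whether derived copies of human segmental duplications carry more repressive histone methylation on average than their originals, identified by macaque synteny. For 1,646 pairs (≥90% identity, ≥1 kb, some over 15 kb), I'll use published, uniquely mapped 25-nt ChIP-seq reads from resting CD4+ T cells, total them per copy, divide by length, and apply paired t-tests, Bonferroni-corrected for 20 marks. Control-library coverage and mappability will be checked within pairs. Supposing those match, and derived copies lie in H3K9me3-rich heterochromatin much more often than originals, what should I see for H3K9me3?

The main thing that could differ between your copies, apart from methylation, is how readily they yield countable reads. At 25 nt and at least 90% identity, many reads are ambiguous and get discarded, and heterochromatin can be recovered differently during chromatin preparation. Unassembled extra copies can also inflate coverage. Pairing alone would not cancel these effects, but your matched mappability and control coverage address them directly. A remaining bias would have to be large, consistently favour originals and escape both checks to reverse the result, which is unlikely. Nearly identical pairs will still provide few reads, so they add noise and your conclusion will rest mostly on the more diverged ones.

I also considered whether a few narrow peaks could drive the totals, since dividing by length says nothing about where reads fall. H3K9me3 does form local peaks over some repeats, but in heterochromatin it typically spreads over domains of many kilobases, often larger than your duplications. To explain the result, isolated peaks would have to favour derived copies systematically across 1,646 pairs. A handful of extreme pairs would inflate the variance along with the mean and would struggle to produce significance. In any case, you are asking about average signal, which does not require uniform coverage.

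You should therefore see higher mean H3K9me3 reads per base in derived copies, giving a positive derived-minus-original difference. It will probably pass your Bonferroni threshold of 0.0025, which needs a t of about 3.0, or a mean difference of only about 0.075 standard deviations of the paired differences. Expect many individual pairs to be tied or reversed, with the excess concentrated where only the derived copy lies in heterochromatin. That would support greater H3K9me3 on derived copies, plausibly reflecting where they landed, without showing that duplication itself triggers silencing.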